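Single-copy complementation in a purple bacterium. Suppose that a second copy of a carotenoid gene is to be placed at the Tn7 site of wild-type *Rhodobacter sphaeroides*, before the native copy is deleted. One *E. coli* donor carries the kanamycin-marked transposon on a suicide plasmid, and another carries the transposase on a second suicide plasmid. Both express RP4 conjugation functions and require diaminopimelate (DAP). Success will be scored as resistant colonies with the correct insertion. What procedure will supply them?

The detail that matters is the recipient. In wild-type *R. sphaeroides*, mating with these two donors alone can yield no colonies, which invites the mistaken conclusion that Tn7 does not function in the species. Adding a conjugal helper strain recovers integrants. The helper looks redundant, since both donors already express RP4 machinery, and why it works is not understood. It costs one extra culture and belongs in the first attempt.

The following quantities work in *Novosphingobium aromaticivorans* and serve as starting values for *Rhodobacter*.

1. Grow the recipient, both donors and a DAP-requiring helper carrying pEVS104. Give the *E. coli* strains 300 µM DAP.
2. Bring each culture to OD600 3. Combine 1 mL of recipient, 200 µL of transposase donor, 400 µL of transposon donor and 400 µL of helper.
3. Pellet at 4,000 × g, spot on antibiotic-free agar containing DAP, and incubate for 4 hours at 30°C.
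4. Resuspend in 1 mL and plate on kanamycin without DAP, which eliminates the *E. coli*.
5. Verify insertions by junction PCR.

When colonies are still scarce, first establish the replicating plasmid pTNS++ in the recipient, so that it already expresses tnsABCD. Grow this strain with 25 µg/mL spectinomycin and mate in the transposon. Recovery is substantially better than with triparental mating, though not necessarily better than with the helper. The gain may come from more transposase, or from each cell needing to receive only one plasmid. This benefit, like the original failure, is established in one *R. sphaeroides* background.

The plasmid must then be cured. Streak integrants without antibiotic, grow single colonies for 24 hours in antibiotic-free liquid, plate, and patch for spectinomycin sensitivity. Expect roughly a third to have lost it. Because this route adds construction and curing, hold it in reserve and begin with the four-strain mating.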